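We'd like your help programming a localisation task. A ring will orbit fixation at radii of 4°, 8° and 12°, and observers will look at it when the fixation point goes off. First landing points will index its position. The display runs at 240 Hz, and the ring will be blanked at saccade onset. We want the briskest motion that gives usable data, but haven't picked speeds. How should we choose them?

Jerky motion is the obvious worry, but 240 Hz is ample for this task. What constrains you is that the answer passes through two abilities, following the ring and moving to it. A measurement like that is only as good as whichever fails first, so a limit for one can't vouch for the other.

Attention keeps up to about 2 rev/s at any radius, which makes that a tempting choice. Yet at that rate on your outer orbit, saccades go little more than halfway, for reasons that remain unclear. You would record positions that the ring never occupied.

The shortfall begins at much lower rates and appears to follow linear speed, so start from the lowest gain (amplitude divided by radius) you can tolerate. Gains of 0.90, 0.85 and 0.80 permit about 9, 20 and 31°/s. Divide by 2πR to get the rate. At 20°/s, your three orbits allow 0.8, 0.4 and 0.26 rev/s. Treat those as starting values. Pilot stationary rings and speeds on either side of each ceiling, keep the short saccades in the data, and adjust from the gains you obtain.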